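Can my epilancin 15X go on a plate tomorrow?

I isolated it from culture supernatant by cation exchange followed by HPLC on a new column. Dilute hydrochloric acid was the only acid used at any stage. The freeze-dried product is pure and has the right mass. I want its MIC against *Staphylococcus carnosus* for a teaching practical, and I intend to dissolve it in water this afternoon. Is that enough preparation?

Best answer: Going straight into water is customary, and it falls short when an epilancin has been purified with trifluoroacetic acid. Trifluoroacetate survives drying and can inflate the MIC, so such material first needs at least three lyophilizations from 2 mM HCl.

Your only acid was hydrochloric, so there is no trifluoroacetate to remove. Go ahead this afternoon. Use sterile water, determine the stock concentration, and tomorrow set up replicate twofold dilutions covering 20 to 0.01 µM. Extra drying rounds would only cost you days and peptide.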